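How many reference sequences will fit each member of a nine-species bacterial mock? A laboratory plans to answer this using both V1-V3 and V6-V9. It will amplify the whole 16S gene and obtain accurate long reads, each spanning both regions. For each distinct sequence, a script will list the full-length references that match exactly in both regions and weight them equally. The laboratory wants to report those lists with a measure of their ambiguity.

A hasty analysis would treat this as two pools of regional reads and add single-region runs to look for lost resolution. That loss arises when a mock's regions are amplified separately and reconstructed by fitting their read counts together. Average resolution then improves, while a substantial minority of species fare worse than with their better region. Here both regions come from one molecule, and candidates are chosen by exact matching with no fit to counts. The right procedure follows from that.

1. Start with one sequence. It carries a V1-V3 segment and a V6-V9 segment, already linked by the read.

2. Let S be the set of references matching its first segment, and T the set matching its second. Both come from the same full-length collection.

3. The script accepts a reference only when both segments match, so the combined list is J = S ∩ T.

4. Every member of J belongs to both S and T. Therefore |J| ≤ min(|S|, |T|). Read counts appear nowhere in this rule, so nothing about them can add a candidate.

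5. Define ambiguity as A = exp(−Σ p ln p), where p is a candidate's weight. For a list of n equally weighted candidates, p = 1/n, the entropy is ln n, and A = n.

6. It follows that the combined ambiguity of any matched sequence is |J|, which cannot exceed the ambiguity from either region alone.

The ordinary expectation that a second region can only shorten a list or leave it unchanged is thus exactly right for this design. The laboratory should run its script once on both regions together and report each combined list, giving the number of candidates as its ambiguity.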